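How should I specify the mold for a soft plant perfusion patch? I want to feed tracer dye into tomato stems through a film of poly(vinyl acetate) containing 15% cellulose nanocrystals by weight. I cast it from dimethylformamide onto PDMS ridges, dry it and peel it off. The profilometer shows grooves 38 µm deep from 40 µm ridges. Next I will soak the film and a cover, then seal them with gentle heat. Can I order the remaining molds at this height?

Heat-press the dried film before it leaves the mold, and choose your ridge height from sealed samples. Peeled castings look excellent, but soaking and bonding take away half to three quarters of their depth, and swelling will not make that up.

Dry the casting under vacuum at 60 °C for one week. Press film and mold together between PTFE sheets at 90 °C for one hour, then cool and demold. Press the cover on its flat slab too. There is no established pressure, so use the lowest that gets scraps through bonding intact. The grooves will start somewhat shallower but hold their shape much better.

Soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes. Cut a spare patch across the channel and measure that opening before ordering anything.

If the patch will sit inside wet tissue, aim for about 50 µm width, since even pressed 100 µm channels can collapse when implanted. That guidance comes from limited animal use, so check flow in your stems.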